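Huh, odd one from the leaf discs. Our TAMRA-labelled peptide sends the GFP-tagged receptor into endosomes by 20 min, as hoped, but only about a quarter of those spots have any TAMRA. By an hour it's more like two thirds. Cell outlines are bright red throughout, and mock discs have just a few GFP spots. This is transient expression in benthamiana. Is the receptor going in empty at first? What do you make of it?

My bet is that the receptor goes in loaded, but you can't yet see the peptide. In order of likelihood:

1. Early endosomes hold too little TAMRA to detect beside those bright outlines, while later ones concentrate it. Try a 5 to 10 minute pulse and a thorough washout to lower the background.

2. Unlabelled peptide, from incomplete labelling or apoplastic cleavage, occupies some receptors. Check the stock and some peptide incubated in apoplastic fluid by LC-MS, then repurify or move the label if needed.

3. Some overexpressed receptors really do enter empty, alongside activated neighbours. Compare dim and bright cells, and lower the Agrobacterium density if they differ.

Start with your existing images. Measure red intensity at each GFP spot, subtract local background, and compare with nearby cytoplasm equally far from the wall, treating mock discs the same way. If the "negative" spots have excess red, they contain label and your cutoff is missing it. No excess leaves the question open.

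Next time, scan sequentially at 10, 20, 40 and 60 minutes. Include discs without the receptor construct and, ideally, an inactive TAMRA peptide, because bulk uptake into the same late endosomes could also raise the overlap. If early spots remain borderline, try a brighter dye and recheck the peptide's activity.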